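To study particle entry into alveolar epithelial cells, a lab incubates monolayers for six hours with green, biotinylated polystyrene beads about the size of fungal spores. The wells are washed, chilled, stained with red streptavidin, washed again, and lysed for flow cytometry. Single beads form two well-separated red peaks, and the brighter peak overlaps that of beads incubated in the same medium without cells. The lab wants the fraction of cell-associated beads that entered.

Most people would first set a gate using the cell-free beads and count red-negative events as internal. Following the signal from its source shows that this works here.

Streptavidin cannot cross intact, chilled membranes, so enclosed beads stay dim. Among T recovered beads, of which I are internal, the dim count is D = I + e(T − I), where e is the fraction of external beads that fail to stain.

With living Aspergillus conidia and calcofluor, e can be far larger in coculture than in controls, probably because epithelial cells arrest germination. Uptake must then be scored by position in membrane-labeled confocal stacks.

These particles are polystyrene, with no metabolism or developing wall for the cells to suppress. Their bright peak also matches the control, which supports using the control's value of e.

Gate on green singlets, put the red threshold between the peaks, and read e from the cell-free sample. Calculate the internal fraction as (D/T − e) / (1 − e). When e is negligible, simply report D/T.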